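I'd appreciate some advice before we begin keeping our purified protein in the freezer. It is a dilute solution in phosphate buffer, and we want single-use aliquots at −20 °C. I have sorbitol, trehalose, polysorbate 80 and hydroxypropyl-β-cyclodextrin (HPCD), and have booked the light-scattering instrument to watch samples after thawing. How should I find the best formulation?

Spin your thawed samples and let the amount left in solution decide. Scattering tells you whether aggregates are growing. When they have formed already and grow no further, it can look perfectly calm with hardly any soluble protein left.

Cover a wide range of doses. Less than 1 mM polysorbate 80 or HPCD helps some proteins. Yet dilute bovine liver glutamate dehydrogenase frozen in sodium phosphate gets little or no protection from the 1 mM HPCD that flattens its trace. It needs 75 mM HPCD, 50 mM sorbitol or 200 mM trehalose. If yours is a similar enzyme, I would try 50 mM sorbitol first, though those doses need checking on your protein.

On the first day, make up sorbitol, trehalose and HPCD at 0.1, 0.3, 1, 10, 50, 75 and 100 mM, adding 200 mM for trehalose. Give polysorbate its own low series, around 0.2–0.8 mM. Include protein with no additive. Split every mixture, freezing one half and keeping the other unfrozen.

Next day, thaw and record your traces, making sure the series includes the dose that flattens them. Radii sitting near a micron from the outset mean that aggregation has already happened. Take no comfort from the number-weighted plot, which favours small particles even when most protein is gone.

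Then centrifuge and read each supernatant at 280 nm against its own buffer. With A for the thawed half and A₀ for the unfrozen half, 1 − A/A₀ gives the fraction precipitated. Plot that against dose.

Finally, examine the best candidates for activity, for small aggregates by sedimentation velocity, and for folding by circular dichroism or calorimetry. Dissolved protein can still be damaged, and high HPCD can enlarge an enzyme's aggregates while reducing its loss. Make your aliquots with the lowest dose that stops precipitation and passes those checks.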